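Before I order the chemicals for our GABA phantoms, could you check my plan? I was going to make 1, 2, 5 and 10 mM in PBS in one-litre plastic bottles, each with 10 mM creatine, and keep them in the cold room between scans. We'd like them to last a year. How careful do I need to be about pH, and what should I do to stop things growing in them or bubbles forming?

Your plan is sound. I'd add a creatine-only bottle to show subtraction artefacts. The weak point over a year is creatine, which slowly converts to creatinine even at neutral pH. Cold storage helps considerably, but use water as your long-term reference.

1. For each litre, weigh 103, 206, 516 or 1,031 mg of GABA, plus 1.49 g of creatine monohydrate (1.31 g if anhydrous). One batch of creatine in PBS for all the bottles keeps them matched.

2. Degas the water beforehand, under vacuum or by boiling and cooling it covered. Add the chemicals once it is cool, as heat speeds creatine breakdown.

3. Adjust to pH 7.2 with NaOH or HCl at room temperature, with everything dissolved, then make up to volume. Matching within 0.1 unit is plenty, since GABA's shifts change little near neutrality.

4. Include 0.05% sodium azide (0.5 g per litre), because microbes will grow in this even in the cold. Azide is acutely toxic and releases toxic gas with acid, so add it after any pH adjustment, label the bottles and dispose of them as chemical waste, never down the drain. Buying a solution avoids handling the powder. If azide isn't allowed, filter at 0.2 µm into sterile bottles and leave them sealed.

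5. Use rigid polypropylene or HDPE bottles without foil cap liners. Pour slowly down the side, stand them overnight, tap the bubbles loose, then top up and seal with Parafilm. Leave only a small bubble in the neck, well away from the voxel.

6. Move the bottles to the scanner room the night before scanning and record their temperature. Water shifts by about 0.01 ppm per degree, sitting near 4.8 ppm at room temperature, so editing pulses set for body temperature will miss their target unless you adjust the offset.

Take baseline spectra in the first week and compare against a fresh bottle at six months. Remake any that turn cloudy, shift in pH or develop an appreciable creatinine peak near 4.05 ppm.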